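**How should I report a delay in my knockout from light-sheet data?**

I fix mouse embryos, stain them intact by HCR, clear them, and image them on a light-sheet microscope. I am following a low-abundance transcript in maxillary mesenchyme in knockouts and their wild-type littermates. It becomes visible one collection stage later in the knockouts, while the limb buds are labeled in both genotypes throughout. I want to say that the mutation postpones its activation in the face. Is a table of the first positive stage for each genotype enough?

**Best answer:** Build that table from HCR on fresh-frozen sections. Your cleared embryos were still stained as fixed whole mounts, which can miss weak facial expression. A knockout that starts on time at a lower level could therefore look late. Labeled limbs do not rule this out, and adding probe would not either.

Freeze unfixed, morphologically staged heads of both genotypes in OCT. Cut the whole maxillary region serially at 12–20 µm, fix on the slide in cold 4% paraformaldehyde for about 15 minutes, dehydrate through ethanol, and rinse in PBS. Run HCR with 4–16 nM probe, initially without protease, and keep confocal settings identical between genotypes.

Above all, include the ages that were blank on the light-sheet, and keep going younger until the sections are blank too. A positive needs to beat no-probe controls in neighboring sections and several embryos. If both genotypes first score at the same stage, you have not resolved a delay.

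Support for this advice is limited, so compare the two preparations at matching stages for your transcript.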